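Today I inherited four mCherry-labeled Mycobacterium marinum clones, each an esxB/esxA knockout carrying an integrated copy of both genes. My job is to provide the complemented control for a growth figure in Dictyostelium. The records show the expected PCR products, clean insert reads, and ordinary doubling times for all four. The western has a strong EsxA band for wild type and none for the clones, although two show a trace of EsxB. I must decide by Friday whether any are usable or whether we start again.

Starting again would assume that rescue takes enough EsxA to make a band. It appears to take much less, so my working prediction is that these clones will grow roughly like wild type. The strong control band only proves that we can see wild-type amounts. An antibody raised against M. tuberculosis EsxA may miss small quantities, and expression in broth may differ from expression in amoebae.

First, I will select on genotype. Wrong integration, a mutated insert, an intact native locus, or poor broth growth would disqualify a clone. A blank lane will not.

Second, I will describe expression by probing lysates and filtrates for both proteins, with long exposures beside the knockout. Diluted wild-type lysate will give me the detection limit. The trace of EsxB indirectly suggests some EsxA, since they are coexpressed.

Third, I will name three verified clones now and report them all, so that I cannot pick a favorite afterward.

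Fourth, I will infect alongside wild type and the knockout, check that starting loads are similar, and follow mCherry for 72 hours at 25°C in at least three independent experiments. Each curve gets divided by its initial value.

Fifth, I will use the 72-hour fold changes to calculate (complement − mutant)/(wild type − mutant). Zero means no rescue and one means full rescue, with uncertainty taken from variation between experiments. I will accept clones that reproducibly exceed the mutant and approach wild type, and report expression separately.

If rescue fails, I will check the envelope lipid PDIM by thin-layer chromatography before blaming low EsxA. Hemolysis cannot substitute, because PDIM-deficient bacteria can lyse red cells normally yet grow poorly in amoebae.

The direct evidence is thin and the minimum EsxA requirement is unknown, so my infections must decide. Even full rescue will not establish normal secretion, hemolysis, vacuole damage, or virulence in animals.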